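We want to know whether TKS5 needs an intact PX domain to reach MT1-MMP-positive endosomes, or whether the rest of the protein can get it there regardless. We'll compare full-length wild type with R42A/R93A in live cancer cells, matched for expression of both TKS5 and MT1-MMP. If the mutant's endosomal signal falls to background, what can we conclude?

Most people would first ask whether there is simply less mutant protein, but your matched expression covers that.

A subtler issue is that one alteration can knock out several activities housed together, making the intended one seem more important than it is. Your mutant is such a case. R42A abolishes detectable lipid binding, whereas R93A abolishes MT1-MMP association and recruitment. Anyone blaming lipids would first have to test the single mutants for partner association.

That mistake, though, requires a claim about one particular activity. Yours concerns the domain, and both activities belong to it. Whichever loss is responsible, the rest of TKS5 has failed to compensate. Run the comparison as planned and, if the signal disappears, report that endosomal recruitment requires an intact PX domain.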